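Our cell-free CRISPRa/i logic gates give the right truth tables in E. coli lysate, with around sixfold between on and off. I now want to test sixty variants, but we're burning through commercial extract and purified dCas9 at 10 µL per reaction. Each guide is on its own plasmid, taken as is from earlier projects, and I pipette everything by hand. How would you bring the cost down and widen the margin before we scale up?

I'd shrink the reactions to 2 to 3 µL and express dCas9 in the lysate, which cuts extract use about fourfold and removes the purified protein. That is manageable by hand with master mixes, additions of at least 0.5 µL and sealed V-bottom plates. Sixty variants with four input states in triplicate then need about 2 mL of reaction mix. Homemade extract is worthwhile only if more screens will follow.

For the margin, start with those inherited plasmids. Different promoters and backbones give unequal guide levels, and the guides compete for dCas9. Move them into one standard cassette, ideally as linear PCR products protected with GamS or Chi DNA, which also saves sixty clonings. Clean all DNA the same way and elute in water, since salt and leftover RNase hurt lysates.

Check the scaffolds too, since in cells a plain sgRNA can outcompete an MS2 activation guide. That varies between setups and may not hold in lysate, so see whether a non-targeting sgRNA lowers activation. If so, try the MS2 scaffold on every guide, confirming that those bound downstream of a promoter still repress.

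Then titrate on one gate, trying roughly 0.5 to 4 nM dCas9 plasmid, 0.5 to 10 nM guide template and 1 to 10 nM reporter. Hold total guide constant with a non-targeting one on the same scaffold. Much of the off signal is often made before repression starts, so let dCas9 and guides accumulate for an hour before adding reporter, and compare production rates as well as endpoints. If activation gates leak, weaken the basal promoter.

Should expressed dCas9 prove too slow, return to purified protein at its lowest effective dose. Use one extract lot throughout, with your current gate on every plate.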